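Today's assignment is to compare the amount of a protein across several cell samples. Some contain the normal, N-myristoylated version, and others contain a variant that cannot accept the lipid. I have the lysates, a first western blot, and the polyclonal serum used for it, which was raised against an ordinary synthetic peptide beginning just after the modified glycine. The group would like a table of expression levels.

Before tabulating anything, I need to know whether this serum sees both versions. Denaturation, polyclonality and the missing glycine all sound reassuring, but the antibodies could favor one epitope that the adjacent lipid obscures. I should be prepared for a much weaker or absent myristoylated band at equal loading. Whatever faint signal appears might be just the unmodified minority.

So the table should come from an antibody against a distant epitope or a C-terminal tag. To test the serum, I will obtain modified and unmodified standards, confirm the 210 Da difference by intact mass, and probe dilutions with both antibodies. If neighboring cysteines can carry palmitate, I will include cysteine mutants with and without the glycine substitution.

Within the linear range, I will calculate serum signal over reference signal, relative to the unmodified standard. If fully myristoylated protein scores near one, the serum can measure totals. If it scores near zero, the serum reports only unmyristoylated protein. The warning comes from a single antiserum, so I will let these controls decide for ours.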